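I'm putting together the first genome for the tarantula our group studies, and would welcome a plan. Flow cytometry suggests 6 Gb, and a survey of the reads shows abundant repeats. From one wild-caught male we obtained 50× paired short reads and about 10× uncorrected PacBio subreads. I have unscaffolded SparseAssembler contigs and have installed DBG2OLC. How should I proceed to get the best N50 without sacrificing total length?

The usual move is to load the whole contig file, but DBG2OLC finds overlaps through shared contigs, so collapsed repeats tie distant regions together. Pruning can improve both of your numbers, even at the cost of most contigs, because deleted sequence can return through the subreads.

1. Chart contig depth against length and see where the long contigs settle. Treat that as single-copy depth.
2. Remove contigs below about 300 bp, above 1.5 times that depth, or below half of it.
3. Prepare a second set with a lower floor. In a wild male, half-depth contigs may be real alleles or X-linked sequence.
4. Assemble both sets and the unpruned one, using subreads of 1 kb upward and `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1 LD 0`. Support for pruning is slim and comes from inbred material, so let your own comparison decide.
5. Call consensus with the corresponding contigs, then polish with short reads.
6. Inspect BUSCO duplication and remapped depth and pairing, since retained haplotypes and misjoins can inflate your statistics.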